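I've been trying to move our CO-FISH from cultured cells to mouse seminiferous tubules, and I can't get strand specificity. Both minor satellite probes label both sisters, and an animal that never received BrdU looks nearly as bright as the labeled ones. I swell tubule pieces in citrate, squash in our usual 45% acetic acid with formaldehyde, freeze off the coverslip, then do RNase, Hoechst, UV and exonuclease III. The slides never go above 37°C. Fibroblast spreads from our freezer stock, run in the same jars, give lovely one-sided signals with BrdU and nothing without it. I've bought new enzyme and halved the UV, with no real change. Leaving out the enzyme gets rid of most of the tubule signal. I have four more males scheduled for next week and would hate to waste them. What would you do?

I'd change the fixative first. Even a few minutes in 45% acetic acid can damage DNA, probably giving exonuclease III entry sites on both strands regardless of BrdU. That fits your enzyme-dependent signal, and the fibroblasts clear your reagents.

Fix in 13% acetic acid with 4% formaldehyde for 4 to 5 minutes, then squash as usual. This is a fly testis recipe, so it may need adjusting for mouse tubules.

As a fallback, make dropped spreads. Tease or collagenase-digest the tubules into a suspension, swell in 1% citrate for 15 to 20 minutes, fix in three changes of fresh, cold 3:1 methanol to acetic acid, and drop. Work promptly, because nicking by tissue nucleases is the next likeliest cause.

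Before injecting the males, treat some no-BrdU fibroblast slides with your old squash solution for the usual time and run them beside untreated ones. If they light up, the fixative is responsible. Then compare 45% squashes, 13% squashes and spreads from one unlabeled testis, including heat-denatured slides to prove the target is accessible. Go ahead with whichever gives readable chromosomes and is dark without denaturation. If all stay bright, lower the acid further, shorten the handling before fixation and skip any collagenase.

Start with one labeled male, since two rounds of BrdU incorporation also spoil the pattern. For differentiating spermatogonia, keep labeling under one cycle, roughly 28 hours. Meiotic metaphases need about 12 days after premeiotic labeling.

If the dates can't move, store all four as suspensions in 3:1 fixative at −20°C, keeping one male unlabeled, so you can troubleshoot without more animals.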